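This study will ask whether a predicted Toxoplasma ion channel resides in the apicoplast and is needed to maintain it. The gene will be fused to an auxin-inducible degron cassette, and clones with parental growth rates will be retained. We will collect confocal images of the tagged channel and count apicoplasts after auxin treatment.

Localization will be scored in untreated degron parasites and a separate small-epitope knock-in, imaged together at matched division stages with an apicoplast marker and long exposures. Growth cannot replace this comparison, because one putative Toxoplasma transporter appears misplaced with a degron in normally growing cells, even though its terminus tolerates small tags. The cause and generality remain unknown.

Organelle loss will be attributed to depletion only after efficient degradation, degron-free rescue and confirmation by independent knockdown. Where patterns conflict, the small tag will supply the provisional location and the validated degron line the phenotype.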